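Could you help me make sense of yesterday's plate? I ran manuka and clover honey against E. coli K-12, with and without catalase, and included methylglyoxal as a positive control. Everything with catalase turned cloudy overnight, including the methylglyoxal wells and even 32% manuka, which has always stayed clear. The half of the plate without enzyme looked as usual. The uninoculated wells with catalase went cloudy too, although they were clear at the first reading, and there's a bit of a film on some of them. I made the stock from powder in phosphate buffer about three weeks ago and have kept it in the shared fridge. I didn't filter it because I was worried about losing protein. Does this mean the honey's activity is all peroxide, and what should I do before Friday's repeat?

No, your catalase stock is almost certainly contaminated. The uninoculated wells started clear, then turned cloudy and formed a film, which points to growth. Catalase shouldn't abolish methylglyoxal's activity either. Disregard the whole catalase half.

Streak the old stock and its buffer on LB agar today, incubating at 30°C or room temperature since fridge contaminants may dislike 37°C, then discard the stock.

For Friday, make fresh catalase in new sterile buffer and pass it through a 0.22 µm low-binding PES or PVDF filter, which loses very little protein. Check that a drop fizzes in 3% peroxide, and if there's time, incubate some in broth overnight.

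Keep the same controls. Uninoculated and methylglyoxal wells should stay clear with catalase. I'd expect manuka to keep most of its activity and clover to weaken.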